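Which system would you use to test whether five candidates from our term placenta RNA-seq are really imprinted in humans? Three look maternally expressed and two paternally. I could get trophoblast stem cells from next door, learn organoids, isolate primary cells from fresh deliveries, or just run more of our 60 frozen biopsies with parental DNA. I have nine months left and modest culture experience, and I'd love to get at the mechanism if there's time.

I'd use your frozen biopsies, since parental DNA lets you establish parent of origin within about three months. Genotype two or three common exonic SNPs per gene, then sequence cDNA and genomic amplicons from informative placentas, aiming for at least five per gene.

Maternal contamination could mimic your three maternal candidates. Measure it for each gene where the mother is heterozygous and the fetus homozygous, since her untransmitted allele reveals maternal RNA.

Meanwhile, genotype next door's trophoblast stem cells. If a confirmed candidate is monoallelic there, look for allelic methylation, then try CRISPR interference at the likely control region.

I'd isolate primary cells only if contamination or cell specificity leaves the answer unclear. Organoids would take too much of your nine months.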